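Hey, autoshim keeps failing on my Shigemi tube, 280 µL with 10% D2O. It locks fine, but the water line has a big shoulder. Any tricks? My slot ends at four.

My first bet is a bubble under the plunger, followed by an off-center sample or autoshim mapping past the liquid's ends.

1. Eject and look. Tap any bubble loose, ease it out with a gentle push and twist of the plunger, and secure with Parafilm.
2. Keep the column about 18 to 20 mm long in a 5 mm tube, centered on the coil mark of the depth gauge.
3. Reload good aqueous shims, wait five minutes for the temperature to settle, and retune.
4. On a Bruker, run "topshim shigemi". Otherwise, restrict the mapping range to the liquid.
5. If that fails, alternate Z2 and Z1 by hand, then try Z4, since one-sided shoulders suggest even-order shims.

Judge with a very small flip angle, because radiation damping distorts water. If four is approaching and water suppression is acceptable, start acquiring.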